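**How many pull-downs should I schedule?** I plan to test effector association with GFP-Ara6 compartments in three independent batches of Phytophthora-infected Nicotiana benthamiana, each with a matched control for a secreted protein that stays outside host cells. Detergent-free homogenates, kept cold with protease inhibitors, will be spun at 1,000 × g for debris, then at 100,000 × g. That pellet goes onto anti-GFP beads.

**Best answer:** Degradation is the usual fear on a long day, but you have chilling and inhibitors covered.

The count depends on whether your spins split the target, since any portion left behind lowers and skews the result. In these leaves, an intermediate 30,000 × g spin takes down most of the effector recoverable with Ara6, so capturing only the later pellet can miss the association. You have no intermediate spin. Large endosomes and small vesicles will land together, and both will reach the beads.

Schedule one capture per extract, making six for the samples you list. Process each test beside its control, using equal tissue weights, and blot the eluates for bait and secreted protein.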